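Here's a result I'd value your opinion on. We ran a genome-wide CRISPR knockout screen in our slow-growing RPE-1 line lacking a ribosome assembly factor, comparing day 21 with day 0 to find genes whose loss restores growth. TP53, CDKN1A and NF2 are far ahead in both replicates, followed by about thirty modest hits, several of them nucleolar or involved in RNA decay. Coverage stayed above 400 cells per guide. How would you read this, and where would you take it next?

Losing TP53, CDKN1A or NF2 speeds growth even in normal RPE-1 cells, so your specific suppressors are more likely among the nucleolar and RNA decay hits. Ribosome stress does activate p53, but this comparison can't separate that from a general advantage.

1. Screen a small library of your hits in mutant and parental or complemented cells, matching population doublings, and prioritize mutant-specific gains.
2. Validate the best in competition assays with two fresh guides each.
3. Check pre-rRNA processing, polysome profiles and protein synthesis to distinguish restored ribosome production from checkpoint escape.
4. Retest in a TP53-null version of your mutant, where hits acting only through p53 should lose their benefit. If that line still grows slowly, it's also your best background for a second genome-wide screen.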